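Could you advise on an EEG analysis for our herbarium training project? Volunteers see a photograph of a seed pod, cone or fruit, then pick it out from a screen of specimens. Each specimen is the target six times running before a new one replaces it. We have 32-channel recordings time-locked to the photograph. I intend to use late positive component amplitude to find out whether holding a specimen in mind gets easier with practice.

First establish which component you have. Object photographs can evoke a frontocentral negative slow wave in the late positive component's window. As it shrinks with repetition, voltage rises, falsely suggesting growing effort.

Using averaged mastoids and a 200 ms pre-cue baseline, collapse across repetitions, plot Fz, Cz and Pz, and map 475–700 ms. If you find a sustained frontocentral negativity, score its signed mean at Cz and read a rise as a smaller component. Measure the N2 (200–250 ms) and N400 (350–450 ms) separately. Evidence for this pattern is limited, so let your own map decide.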